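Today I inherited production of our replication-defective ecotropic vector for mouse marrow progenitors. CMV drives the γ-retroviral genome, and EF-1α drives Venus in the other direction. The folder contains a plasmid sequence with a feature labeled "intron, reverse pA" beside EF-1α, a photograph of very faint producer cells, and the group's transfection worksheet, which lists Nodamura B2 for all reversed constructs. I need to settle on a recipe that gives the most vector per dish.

That small feature decides the recipe. If it ends the Venus transcript early, there is hardly any antisense RNA to pair with the genome. B2 helps by suppressing the response to double-stranded RNA, so following the worksheet would bring little benefit and could lower my titer. It may bind structured genomic RNA and obstruct packaging, although that is unproven.

1. I will confirm that the intron is in the genome's orientation, with its antisense polyadenylation signal 10–30 nucleotides after the EF-1α transcription start. The signal must be trimmed so it cannot terminate the genome too.

2. I will inspect the backbone for splice sites flanking the packaging signal. They could cause missplicing, so I would prefer a backbone without them.

3. I will transfect transfer, packaging and envelope plasmids with no B2. This is the main change, and I will mark B2 on the worksheet as being for reversed cassettes without the insert.

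4. I will look at the producers, expecting almost no Venus. The faint photograph fits successful termination and is no reason to discard a dish.

5. I will titer on mouse cells, using wells below 20% positive. Transducing units per mL equal the positive fraction times cells seeded, divided by supernatant volume in mL. Positive cells should be as bright as those given an insert-free vector, which would indicate efficient splicing.

6. I will test any additive separately in at least three paired preparations, balancing DNA with empty plasmid. The B2 penalty rests on little evidence, so I cannot assume its size. Tumor necrosis factor at 10 ng/mL deserves its own test because my genome is CMV-driven.

If we later move to VSV-G, spliced progeny could enter the producers and regenerate double-stranded RNA. I could try 20 nM bafilomycin A1 for three hours before the next-day medium change. Neither that benefit nor the B2 penalty is established for VSV-G γ-retroviral vectors, so I would check both.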